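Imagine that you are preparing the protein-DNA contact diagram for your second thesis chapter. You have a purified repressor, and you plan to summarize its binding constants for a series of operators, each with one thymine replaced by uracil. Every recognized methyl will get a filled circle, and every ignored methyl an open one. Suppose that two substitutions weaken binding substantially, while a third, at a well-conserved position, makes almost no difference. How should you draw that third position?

Most people would draw an open circle, but that turns a measurement of net binding energy into a claim about recognition. Consider purified phage 933W repressor. At one position in its operator, uracil leaves affinity almost intact while sharply changing the bound footprint. And at that very position, adding the methyl to cytosine tightens binding about fivefold or more. That is one site in vitro, and it can't tell us how common the behavior is, but your symbol needs better evidence.

So put C:G at your third position in one duplex and 5-methyl-C:G in another, and measure their dissociation constants together. Clearly tighter binding with the methyl earns a symbol for "methyl-sensitive." Don't call it a proven contact, since stacking or DNA shape could be responsible.

You can also look for a changed complex by digesting singly end-labeled thymine, uracil and methylcytosine duplexes with DNase I, free and saturated with protein. Check that the unmodified half-site is protected, then look for differences that require protein.

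If the chapter is due first, draw a question mark and write "little net effect on affinity" in the legend.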